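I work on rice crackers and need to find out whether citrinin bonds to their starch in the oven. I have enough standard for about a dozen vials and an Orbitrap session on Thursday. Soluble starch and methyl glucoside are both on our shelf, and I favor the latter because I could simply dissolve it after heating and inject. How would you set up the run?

Put the soluble starch in your vials. With methyl glucoside, you could lose the citrinin and still see no conjugates, which would settle nothing. Dry 200 µg citrinin onto 100 mg moistened starch in triplicate, with single-ingredient controls, and bake uncapped at 140 °C for 60 minutes. Release the bound forms using 2 mL water and 100 µL thermostable α-amylase (95 °C, 30 minutes), then clean up with acetonitrile. On Thursday, target [M+H]⁺ 369.154, 531.207 and, tentatively, 693.260. All reflect combined water and CO₂ loss; the intact ester is too faint to rely on.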